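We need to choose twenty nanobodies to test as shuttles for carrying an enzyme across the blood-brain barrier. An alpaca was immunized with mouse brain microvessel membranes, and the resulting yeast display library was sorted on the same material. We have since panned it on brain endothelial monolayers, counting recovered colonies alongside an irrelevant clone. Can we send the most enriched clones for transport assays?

A shuttle must bind the cell itself, so first work out what enrichment measures. Microvessel membranes can carry extracellular matrix, which raises binders that survive sorting. Monolayers deposit matrix too. If fractions c and m of the pool bind cells and matrix, with capture efficiencies p and q, then approximately:

Monolayer recovery = cp + mq + background.

The irrelevant clone estimates only background, so enrichment could be mostly mq. Removing the cells eliminates cp, leaving a surface that both measures and captures matrix binders. Collagen alone would lack most of their antigens.

Therefore, decellularize endothelial cultures without enzymes, confirm that matrix remains, and restart from the sorted pool. In every round, rock yeast on blocked matrix for two hours at 4°C, then pan the unbound yeast on live cells. Regrow only the cell-bound fraction.

Calculate recovered over applied for each surface. Continue until cell recovery is well above both matrix recovery and the control. Evidence comes from a single library, so verify your twenty candidates individually on both surfaces before measuring transport.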